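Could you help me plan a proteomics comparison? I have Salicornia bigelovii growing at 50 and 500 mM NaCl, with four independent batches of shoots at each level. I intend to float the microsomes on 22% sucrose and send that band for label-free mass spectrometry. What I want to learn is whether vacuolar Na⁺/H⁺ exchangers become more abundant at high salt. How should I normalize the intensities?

Locate the tonoplast in both treatments before submitting any samples. In these shoots it bands at roughly 1.11–1.13 g/mL, or 26–31% sucrose, so most would sink through your step. You would be comparing small, possibly unrepresentative remnants, which normalization cannot repair.

That range is only an estimate, so measure your own. Using sap-matched buffers with identical EDTA and magnesium, prepare microsomes from each treatment. Centrifuge them on continuous 20–45% (w/w) sucrose gradients at 100,000 × g for about 14 hours at 4°C. Check twelve fractions by refractometry, and blot each for V-ATPase alongside plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers.

Next, choose two sucrose layers that enclose the tonoplast peaks of both treatments, and submit the material between them. Record the share of total V-ATPase recovered from every batch, so that a change in banding is not mistaken for regulation.

If recovery and contamination are comparable, normalize exchanger intensities to the median of several tonoplast residents, since V-ATPase itself may respond to salt. Treat the batches as your replicates.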